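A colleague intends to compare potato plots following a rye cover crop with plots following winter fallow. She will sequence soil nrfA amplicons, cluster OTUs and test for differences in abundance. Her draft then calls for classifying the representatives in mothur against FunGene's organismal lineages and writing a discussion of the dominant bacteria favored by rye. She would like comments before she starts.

The discussion depends on naming abundant, treatment-responsive nrfA OTUs from agricultural soil, and these are just the sequences that FunGene's plain lineages often leave at "Bacteria". Her broad treatment trends should be similar with either database, but she could have little to say about the main responders.

I recommend a clade-labeled database from the start, as it leaves far fewer unclassified. She should collect references with established nrfA clades, include soil clones falling within them, and pad the missing ranks. Every rank then gets a prefix, from `CladeX_Bacteria` down to `CladeX_Genus`, taken from the gene's clade assignment and never inferred from the organism's name. She needs both the clones and the prefixes, since the evidence does not separate their contributions.

She can keep classify.seqs with the Wang method. A 50% bootstrap cutoff is serviceable, without being a demonstrated optimum. The paper should claim fuller naming only, as improved accuracy has not been shown.

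With that change she should proceed, reporting each OTU's clade and deepest supported taxon and describing clone-only matches solely as clades.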